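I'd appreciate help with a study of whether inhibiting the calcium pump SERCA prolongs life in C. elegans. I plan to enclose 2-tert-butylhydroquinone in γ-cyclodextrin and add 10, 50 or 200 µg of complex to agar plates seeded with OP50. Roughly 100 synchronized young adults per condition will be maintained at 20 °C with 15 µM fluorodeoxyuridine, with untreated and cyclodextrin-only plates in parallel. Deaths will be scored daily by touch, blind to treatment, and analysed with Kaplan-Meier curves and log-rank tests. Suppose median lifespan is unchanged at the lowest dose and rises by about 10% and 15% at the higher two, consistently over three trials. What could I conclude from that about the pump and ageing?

I'll start with what goes into the complex. The established SERCA inhibitor is 2,5-di-tert-butylhydroquinone, often called BHQ or, confusingly, tBuBHQ. The compound you name, 2-tert-butylhydroquinone, is the food antioxidant TBHQ. It lacks the second bulky group and is a far poorer inhibitor of the pump.

Could enough arrive to compensate? A one-to-one complex would be about 11% drug by mass, so 200 µg in an assumed 10 mL plate gives roughly 14 µM at most, once dispersed. Some stays in the agar, some meets the bacteria, some oxidises, and only part enters the worm. I can't see that exposure making a weak inhibitor effective.

What it turns into matters more. TBHQ oxidises to an electrophilic quinone that activates Nrf2-type stress responses, governed in worms by SKN-1. That pathway can extend life, and a 10 to 15% gain is well within its plausible reach. Cyclodextrin-only plates account for the carrier, but neither they nor the dose response separate this chemistry from pump inhibition.

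I would conclude that complexed TBHQ modestly extends lifespan under these conditions, more likely through redox or stress signalling, and would conclude nothing about SERCA. First I'd check the bottle and obtain the 2,5-di-tert-butyl compound. Because that is also a hydroquinone, I'd compare it with an unrelated inhibitor such as thapsigargin, keep TBHQ as a redox comparator, and test whether partial adult knockdown of sca-1 mimics the benefit and prevents any further gain. Altered calcium handling at the effective dose would then support a link to the pump.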